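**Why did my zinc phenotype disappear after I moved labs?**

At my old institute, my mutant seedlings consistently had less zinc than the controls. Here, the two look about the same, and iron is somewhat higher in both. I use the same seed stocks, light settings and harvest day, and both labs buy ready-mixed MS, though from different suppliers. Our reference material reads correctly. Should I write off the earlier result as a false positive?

**Best answer**

Calling it a false positive could throw away a real defect that shows only on certain media. Ready-mixed MS can contain roughly 50 µM citrate, although the published formula has none. That is a substantial amount of chelator beside 100 µM iron and 30 µM zinc. It can pull seedling iron down and separate genotypes in zinc, even on one plate. The evidence is slim and nobody should assume your old powder contained it, but you can check.

Ask both suppliers for full compositions, including stabilisers, since measuring the medium's elements will miss citrate. Then mix standard MS from separate salts and give portions 0, 0.5 or 1 mL of 100 mM citrate per litre, adjusting each to pH 5.7. Grow both genotypes on these and on both commercial products. Collect at least three pools of about 200 seedlings per combination on day 10.

Calculate mutant-to-control ratios and test the genotype-by-citrate interaction. If matching the old product's citrate level brings the gap back, report a citrate-dependent phenotype, with the medium's source and concentration.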